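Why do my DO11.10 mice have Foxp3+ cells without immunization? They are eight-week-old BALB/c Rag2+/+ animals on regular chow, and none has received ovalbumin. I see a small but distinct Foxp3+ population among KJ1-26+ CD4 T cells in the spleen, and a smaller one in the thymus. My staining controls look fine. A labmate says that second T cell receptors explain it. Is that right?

Start with the Rag genotype, because it decides the interpretation. Your mice are Rag-sufficient, so your labmate's standard explanation fits. Their thymocytes can rearrange endogenous receptor chains, especially alpha chains, and be selected as Tregs through a second receptor while still staining with KJ1-26. Finding them in the thymus agrees with that.

A different explanation is needed for Rag-deficient DO11.10 mice. They have essentially no thymic and very few splenic Tregs, yet their intestinal CD4+ T cells can be Foxp3+ more often than those of wild-type mice, with no ovalbumin given. That population is partly diet-dependent and mimics thymic Tregs in Helios, Neuropilin-1 and DNA demethylation. Not every lab finds it, so users of that strain should check each tissue on each diet themselves.

Your thymus can make Tregs, so you have no such puzzle. Report these cells as the normal baseline for the line. You can stain for endogenous Vα chains for support, although the available antibodies cover only some families. For naive cells, sort as usual, ideally with a Foxp3 reporter.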